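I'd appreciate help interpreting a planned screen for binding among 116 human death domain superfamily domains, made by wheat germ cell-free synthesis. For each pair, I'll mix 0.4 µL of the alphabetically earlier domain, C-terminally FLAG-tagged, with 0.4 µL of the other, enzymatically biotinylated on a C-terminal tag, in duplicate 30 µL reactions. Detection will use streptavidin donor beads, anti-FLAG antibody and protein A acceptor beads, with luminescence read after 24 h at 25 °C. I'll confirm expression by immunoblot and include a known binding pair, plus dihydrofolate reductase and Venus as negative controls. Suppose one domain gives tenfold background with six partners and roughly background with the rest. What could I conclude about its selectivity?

You would have six candidate partners, but you couldn't yet say that the domain is selective for them.

The alphabetical rule tests each pair in only one orientation. Your domain is biotinylated when it meets earlier names and FLAG-tagged when it meets later ones, so its profile combines two different preparations. If one is poorly biotinylated, aggregated or has an inaccessible tag, a whole block of partners will look negative. The same can happen to each partner. An immunoblot shows that protein was made, and your known pair shows that detection works, but neither establishes that these particular preparations can bind.

Check where the six fall alphabetically. If all lie on one side of a domain near the middle of the list, suspect a failed preparation. Hits on both sides show that both versions work.

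Then retest this domain against the panel with the tags swapped, which takes about 230 wells, and titrate the hits alongside several negatives. The same six standing out in both orientations would support selectivity under these assay conditions.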